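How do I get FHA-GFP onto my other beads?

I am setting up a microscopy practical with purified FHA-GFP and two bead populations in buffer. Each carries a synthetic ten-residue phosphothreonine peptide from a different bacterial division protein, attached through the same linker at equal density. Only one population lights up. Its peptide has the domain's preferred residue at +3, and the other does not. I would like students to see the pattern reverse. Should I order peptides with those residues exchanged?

Yes, order the exchanged pair. Motif swaps become unreliable with whole proteins in cells, where a second surface may hold the domain or one substrate may supply most of the accessible phosphothreonine. Your beads display short synthetic peptides at equal density on identical linkers, so local sequence preference is the appropriate explanation.

Keep loading, sensor concentration and exposure the same, include unphosphorylated controls, and compare background-subtracted bead fluorescence. Expect binding to shift toward the peptide with the preferred +3 residue, although neighboring residues can affect how complete the reversal is.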